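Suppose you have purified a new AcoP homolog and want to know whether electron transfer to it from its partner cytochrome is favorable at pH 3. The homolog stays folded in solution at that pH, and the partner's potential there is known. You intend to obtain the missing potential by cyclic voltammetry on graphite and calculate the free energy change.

For one electron, ΔG = −F(E_homolog − E_partner), where F is Faraday's constant. E_homolog comes from averaging two peaks, which require electron exchange with the surface. Folding in solution cannot guarantee that exchange: AcoP itself largely loses its graphite wave by pH 3.5 and, anecdotally, doesn't regain it at 4.8.

It follows that you should start with a stable wave in milder buffer and run pH 3 last. Before reusing films, return to that buffer and rescan over time against an identically transferred, constant-pH control. If extra loss persists, descend gradually with fresh films. Calculate ΔG only for a pH where the wave stays stable.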